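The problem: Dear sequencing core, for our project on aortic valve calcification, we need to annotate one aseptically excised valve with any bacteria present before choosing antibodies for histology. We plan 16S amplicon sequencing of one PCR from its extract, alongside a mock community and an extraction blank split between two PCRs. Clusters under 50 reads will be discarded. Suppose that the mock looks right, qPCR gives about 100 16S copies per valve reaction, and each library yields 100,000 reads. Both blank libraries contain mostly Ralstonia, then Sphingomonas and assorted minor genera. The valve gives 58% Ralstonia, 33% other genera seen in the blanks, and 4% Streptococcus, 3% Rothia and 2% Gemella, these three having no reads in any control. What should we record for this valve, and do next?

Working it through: Streptococcus, Rothia and Gemella are tempting, since I know them as oral organisms that can infect valves. The other 91% matches the blanks and is best treated as background. How much evidence does the remainder represent?

With about 100 input copies, those percentages correspond to roughly four, three and two molecules. Each starting molecule yields around 1,000 reads, so the 50-read cutoff cannot exclude even one stray template. The correct mock argues against gross processing failure, but does not establish where a few molecules came from. Leakage from the mock is unlikely, as these genera have no reads there, and sequencing errors would hardly turn Ralstonia into three distant genera. The DNA was probably in the tube.

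Does absence from the blanks place it in the valve? A contaminant averaging one copy per reaction misses both blank PCRs about 14% of the time. With many rare contaminants available, some will appear only in the sample, and I am picking these out afterwards. Uneven amplification also makes my molecule counts rough.

Still, random reagent sampling does not neatly explain why all three are oral. That suggests a shared source, but a trace of saliva during handling would supply them together, as could DNA in the patient's blood. Aseptic excision excludes neither. And the two blank libraries come from one extraction, so they say nothing about contamination varying between extraction tubes.

Repeating the PCR could show that the DNA is in this extract, but would also reproduce anything introduced while making it. Deeper sequencing would merely recount the same molecules. Only fresh tissue gives an independent test.

I am confident these data cannot support an annotation, although they do not prove sterility. I would record “no bacteria convincingly detected above background”, noting the three genera as unconfirmed traces of a few copies each. Next I would extract separate pieces of the valve alongside several independent blanks, with replicate PCRs for each, and choose no genus-specific antibodies unless the same organisms recur across pieces above those blanks.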